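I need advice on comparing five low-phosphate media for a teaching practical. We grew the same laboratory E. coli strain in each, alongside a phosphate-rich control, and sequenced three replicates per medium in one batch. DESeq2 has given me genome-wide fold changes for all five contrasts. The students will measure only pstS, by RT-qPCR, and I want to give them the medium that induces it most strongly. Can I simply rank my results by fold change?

A rushed ranking could name a winner when the best two media differ by no more than replicate noise. Apart from that, your approach is sound.

Fold-change rankings become misleading when you compare different genes to find unusually responsive pathways. Each gene has its own transcriptional plasticity, or general variability across conditions, and the flexible ones tend to lead whatever the treatment. That calls for estimating plasticity from hundreds of samples of the species and removing its trend from the fold changes. You are comparing pstS with itself in one strain. Its plasticity is the same in all five contrasts and cannot favor any medium.

Take the ordinary pstS log2 fold change from each contrast and plot it with an approximate 95% interval of 1.96 standard errors on either side. Check that the control has enough reads for a stable ratio. Then test the two leading media directly against each other in DESeq2. If they are indistinguishable, use whichever is easier to prepare, and rehearse the RT-qPCR before the class.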